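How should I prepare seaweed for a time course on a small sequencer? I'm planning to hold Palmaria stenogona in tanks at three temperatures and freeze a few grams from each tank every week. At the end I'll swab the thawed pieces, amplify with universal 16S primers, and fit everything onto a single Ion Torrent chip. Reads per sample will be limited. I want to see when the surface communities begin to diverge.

Swabbing is the standard choice, but on frozen P. stenogona it gives a bigger share of chloroplast reads than washing does. So does homogenizing, which also brings along more PCR inhibitors. Your primers copy chloroplast DNA before anything reaches the chip, and filtering those reads afterwards won't restore the depth you lost. I would prepare the samples as follows.

1. Put 1.5–5 g of tissue in phosphate-buffered saline with 1% BFR Peroxyvir. This detergent and enzyme biofilm remover raises average yield to over twice that of plain buffer. If supplies are short, 0.1% does almost as well.
2. Shake for two hours at 180 rpm and 25 °C.
3. Centrifuge the liquid for 15 minutes at 300 × g, and leave the debris behind.
4. Centrifuge the supernatant for 10 minutes at 10,000 × g and 4 °C.
5. Extract the pellet with GeneJET Genomic. Overall, it gives fewer chloroplast reads and better agreement between replicates than PowerSoil or PowerFecal. So does QIAamp Fast DNA Stool, the first choice for kelp, where it sequences well on almost no measurable DNA.
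6. Run PCR on neat, 1:10 and 1:100 extract, as many washes still need diluting. If only diluted material amplifies, QIAamp or an added cleanup is worth a try.
7. Give a reagent blank its own barcode. Yields are low, and GeneJET reagents produce some reads.

Expect less DNA than from swabs, and allow for chloroplasts still taking up to about two fifths of the reads when you decide how many samples fit on the chip. Some bacterial groups also come out in different proportions, so changing preparation midway could look like a temperature response.

The benefit isn't universal: washed Ulva lactuca shows no clear drop in chloroplast share relative to homogenates. Fresh tissue, another species or another detergent would call for sequencing triplicates prepared both ways with one kit. Yours is frozen P. stenogona, so wash every time point and extract with GeneJET.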